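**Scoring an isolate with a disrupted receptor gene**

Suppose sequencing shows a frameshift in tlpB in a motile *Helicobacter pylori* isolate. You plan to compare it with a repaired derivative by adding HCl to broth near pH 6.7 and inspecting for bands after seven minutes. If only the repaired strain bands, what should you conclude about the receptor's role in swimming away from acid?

**Interpretation:** The result would not show a loss of escape. Cells lacking TlpB fail to band after a bolus, yet flee a point source within seconds.

**Action:** Film both strains as you insert a microneedle releasing 100 mM HCl at 30 hPa, and compare track counts with those before insertion. Add single and combined tlpA and tlpD deletions, because these receptors mask each other's loss in strain PMSS1. Expect the frameshift isolate to mostly clear the field in about 10 seconds, and then record TlpB as dispensable for immediate escape.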